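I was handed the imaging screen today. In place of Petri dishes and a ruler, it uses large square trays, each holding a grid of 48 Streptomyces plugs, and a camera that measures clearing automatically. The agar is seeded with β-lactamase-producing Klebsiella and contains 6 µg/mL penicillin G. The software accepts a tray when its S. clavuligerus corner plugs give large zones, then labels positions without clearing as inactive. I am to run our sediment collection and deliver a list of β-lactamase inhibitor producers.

What would a weak producer look like to this camera? Possibly just like sterile agar. If it only partly blocks the enzyme, the remainder can probably handle 6 µg/mL, and there will be no zone to photograph. The corner plugs would pass anyway because they make so much clavulanic acid. Better optics or repeat trays cannot fix that. I need to vary the penicillin.

I will grow the collection on soy agar and punch plugs on day 7 or 8, plus days on either side as capacity allows, in case production is brief.

Each grid gets three trays, at 0, 6 and 60 µg/mL. With a 60 mg/mL stock, that means 0, 10 and 100 µL for every 100 mL poured. Anything previously labeled inactive goes back on at 60 and 0.

Evidence for 60 is sparse, so I should pilot it in this format. I want confluent growth from edge to edge and nothing around sterile plugs. Otherwise I will titrate and take the highest dose that grows evenly. I will also ask around for a weak producer to use as a control.

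The software must compare each position across trays. Penicillin-dependent clearing at both doses becomes "candidate," and clearing only at 60 becomes "weaker or scarcer candidate." Clearing at 0 becomes "antibiotic, inhibitor unresolved." Three blanks become "not detected," exported with medium, culture age and doses.

For confirmation, I will test extracts against nitrocefin hydrolysis by cell-free indicator extract, alongside a solvent blank. I will use methanol, as ethyl acetate might lose polar inhibitors. Finally, a zone does not identify its cause, even at the low dose, so nothing gets listed as clavulanic acid without HPLC of an imidazole-derivatized aqueous extract.

My first job tomorrow is to triple the tray order.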